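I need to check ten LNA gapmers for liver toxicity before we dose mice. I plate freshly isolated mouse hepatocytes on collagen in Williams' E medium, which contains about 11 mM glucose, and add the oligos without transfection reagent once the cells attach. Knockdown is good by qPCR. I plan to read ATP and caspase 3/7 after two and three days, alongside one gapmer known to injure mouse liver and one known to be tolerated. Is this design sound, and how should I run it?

Your design is sound. Glucose hides gapmer toxicity when the cells are hepatoma lines such as Huh-7, which make enough ATP by glycolysis to withstand mitochondrial injury. Those cells should be dosed in glucose-free medium with 10 mM galactose. You are using fresh primary hepatocytes, which already rely on oxidative phosphorylation, so there is little reason to change the sugar. Keep your Williams' E and proceed as follows.

1. Check the viability of each isolation, seed evenly and let the cells attach. Dose promptly, because hepatocytes lose their specialized functions in culture.
2. Prepare a concentration series of each gapmer that spans and exceeds the range giving knockdown. Continue with free uptake, since it works in your cells.
3. Put the toxic reference, the tolerated reference, vehicle wells and cell-free blanks on every plate. Use at least three wells per condition.
4. Read ATP and caspase 3/7 in separate wells at 48 and 72 hours. Inspect the monolayers first, since caspase activity can fall once most cells have died.
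5. Subtract the blank from each reading, and divide by the blank-subtracted vehicle mean from the same plate and day.
6. Accept the run only if vehicle wells remain healthy and the two references clearly separate. Set your thresholds from those references.
7. Flag candidates that cause concentration-dependent ATP loss or caspase activation, and confirm death with propidium iodide.
8. Verify knockdown in parallel wells so that poor uptake does not explain a negative, and repeat the screen with an independent isolation.

Advance the candidates that combine good knockdown with a profile like that of the tolerated reference. You will still need serum liver enzymes and histology from the mice, because hepatocyte cultures can miss immune-mediated injury, and caspase activation in a dish does not prove apoptosis in the liver.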